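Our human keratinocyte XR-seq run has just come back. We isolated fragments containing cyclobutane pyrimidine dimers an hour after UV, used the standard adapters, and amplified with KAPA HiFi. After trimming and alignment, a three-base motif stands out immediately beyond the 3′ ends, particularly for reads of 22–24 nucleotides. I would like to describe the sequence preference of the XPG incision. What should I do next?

Compare that motif with your adapter's first three bases. KAPA HiFi can amplify fragments lacking a 3′ adapter by mispriming on matching insert bases. Trimming removes them, producing a premature end and a false downstream motif.

For each read length, divide the frequency of that triplet in the strand-correct downstream flank by the product of its background base frequencies. If it is enriched, especially in short reads, discard matching reads at all lengths rather than extending them. Exclude matching background sites as well, and only then assess XPG's preference.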